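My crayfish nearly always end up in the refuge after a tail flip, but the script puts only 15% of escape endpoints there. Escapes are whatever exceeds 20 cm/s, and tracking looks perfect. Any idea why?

Your script is probably ending each escape when speed drops below 20 cm/s, while the crayfish is still on its way. A tail flip is a brief burst, and the animal may then glide, flip again or walk into the refuge. You see where it settles, whereas the script records where it slowed down. A series of flips can also count as several escapes, with only the last having much chance of ending inside.

To check, plot 10 to 20 escapes with the scripted endpoint marked and the next ten seconds of track added. If I'm right, the marks will fall short and the tracks will carry on into the refuge.

Keep 20 cm/s for detecting onset, but merge bursts less than about a second apart. End the event when the animal enters the refuge or stays below roughly 1 cm/s for two seconds, and tune those values against a few hand-scored clips. Save both the end of the fast phase and the final position, since flipping straight into shelter and walking there afterwards are different behaviours.

If the endpoints instead cluster at the entrance, the tracked point may be stopping just outside your outline as the animal goes under cover. Extend the zone by half a body length, or count disappearance at the entrance as entry.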